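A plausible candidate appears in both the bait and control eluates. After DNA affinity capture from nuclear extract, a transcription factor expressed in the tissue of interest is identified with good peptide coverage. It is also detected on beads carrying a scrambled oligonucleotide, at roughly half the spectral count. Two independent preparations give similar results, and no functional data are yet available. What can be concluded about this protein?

The protein is reproducibly captured and remains a candidate, but sequence-specific binding has not been shown, and nothing yet indicates that it regulates the gene.

Its presence in the control does not exclude it. Transcription factors generally bind DNA nonspecifically as well as at their preferred sites, and beads present a great deal of DNA. Scrambling can also create a binding site by accident, so the control should be checked for the factor's motif. Equally, a twofold difference in spectral counts from two preparations is weak evidence, especially at low counts. If most background proteins are also doubled, unequal bead loading or recovery is the likely explanation.

The quickest decisive test is competition. Repeat the capture, or run a gel shift, with 10-, 30- and 100-fold excesses of free wild-type duplex or one carrying point mutations in the predicted motif. Follow the candidate by western, supershift or targeted mass spectrometry, or use recombinant protein. Markedly better competition by wild type supports specificity, whereas equal competition suggests general DNA affinity. Any repeat proteomics should use at least three preparations and intensity-based quantification.

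If binding proves specific, ChIP-qPCR can test occupancy in the tissue, and depletion combined with wild-type and mutant reporters can test function.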